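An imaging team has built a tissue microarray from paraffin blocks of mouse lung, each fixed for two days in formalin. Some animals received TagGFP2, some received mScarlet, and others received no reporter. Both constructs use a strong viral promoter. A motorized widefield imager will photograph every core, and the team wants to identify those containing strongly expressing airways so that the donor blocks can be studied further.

Consider where the light from a core originates. Each cell begins with a stock of fluorescent molecules. Fixation, solvents and hot wax disable some, and the camera collects light from the rest, on top of autofluorescence. A large stock can leave a visible remainder, as it can for these two proteins. Punching a core does not change that.

Three consequences follow. First, two days of antibody amplification may be needless, and retrieval heating can disable the remaining molecules. Begin by dewaxing one array section in two xylene changes and rehydrating in 95% ethanol, 75% ethanol and water, about 3 minutes apiece. Add aqueous antifade containing DAPI, focus on nuclei and capture both colours.

Second, reporter-free cores define the background. Fix one nonsaturating exposure per channel and select cells that plainly outshine them. Each animal received at most one reporter, so objects bright in both colours are suspect.

Third, darkness could mean either little protein or little survival. Other labs' findings vary with reporter and tissue, even when expression is high. Keep the next array section for immunostaining, compare known positive cores across the pair, and consult it before discarding any dim or dark core.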